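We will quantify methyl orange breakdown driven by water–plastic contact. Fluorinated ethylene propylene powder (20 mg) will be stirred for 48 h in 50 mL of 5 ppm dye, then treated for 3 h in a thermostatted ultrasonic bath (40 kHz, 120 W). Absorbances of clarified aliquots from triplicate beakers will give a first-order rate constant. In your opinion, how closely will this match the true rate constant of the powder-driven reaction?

I notice that each beaker is compared only with its own starting absorbance, so anything that removes colour gets credited to the powder. My first concern is cavitation, which makes hydroxyl radicals without any plastic. That contribution adds to the fitted constant and won't cancel across triplicates. How large is it, though? A 40 kHz bath spreads its power through the whole tank, delivering perhaps a watt to the beaker. Radical yields at this frequency are low, and many radicals recombine before meeting a dilute, nonvolatile anion. I would roughly expect a few percent to ten percent loss in three hours, or 0.01–0.04 per hour. If the powder beakers lose 80–90% of their colour, at about 0.5–0.8 per hour, that is a small correction. It would become serious if they lost only 20–30%.

I also wonder about adsorption, since dye removed with the powder would look degraded. But 20 mg of nonporous, negatively charged fluoropolymer has little capacity for an anion, and the 48 hours of stirring lets that uptake settle. It largely drops out if time zero is taken after stirring.

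I therefore expect a close match, with the measured constant slightly high, probably by roughly ten percent or less, provided most of the colour disappears. I would run a powder-free beaker in an equivalent bath position and subtract its constant to put a number on that small excess. The result describes the powder-dependent rate at this loading and in this bath, without by itself establishing contact charging as the mechanism.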